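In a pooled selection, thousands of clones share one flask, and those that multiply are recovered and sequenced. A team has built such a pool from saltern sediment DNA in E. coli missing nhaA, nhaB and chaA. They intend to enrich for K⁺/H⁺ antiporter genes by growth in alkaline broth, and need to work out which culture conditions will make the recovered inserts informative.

Select in tryptone–yeast extract broth without added KCl, buffered to pH 8.0 with 100 mM HEPES–Tris, and assess growth at 24 hours. Enrichment equals a carrier's fold increase divided by the background's, so carriers must multiply while other clones stall. Adding KCl enlarges the denominator by protecting the host itself. Compensating with pH 8.5 can collapse the numerator, as can harvesting during the lag. Evidence for these settings is limited, so first check separately that a known K⁺/H⁺ antiporter grows while empty-vector and Na⁺(Li⁺)-only strains stall. Low-affinity carriers may still need added KCl.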